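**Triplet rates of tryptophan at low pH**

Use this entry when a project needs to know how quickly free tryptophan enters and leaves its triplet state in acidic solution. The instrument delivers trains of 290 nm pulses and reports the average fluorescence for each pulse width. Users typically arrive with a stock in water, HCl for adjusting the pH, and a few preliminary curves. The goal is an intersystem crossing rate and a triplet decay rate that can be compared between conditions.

1. **Put 40 mM HEPES in the sample, even at pH 2.** Use 0.477 g per 50 mL with 2–10 µM tryptophan, and titrate with HCl before topping up. Acid alone leaves a fluorescence rise at about 0.5–10 µs that can cancel or outweigh the triplet relaxation at 1–3 µs. The likely source is light-driven conversion of dim cations to brighter zwitterions. HEPES evidently restores their equilibrium quickly, despite being outside its buffering range. Tris at 40 mM also serves, though the evidence for it is limited to lower irradiance.

2. **Verify that the amount is sufficient.** Measure a 0–40 mM series at the strongest irradiance you will use. Require both that the rise disappears and that the shape stops changing, because a small rise can sit unnoticed inside a decay.

3. **Buffer any comparison samples too.** Unbuffered solutions have smaller, unexplained distortions at intermediate and alkaline pH.

4. **Acquire curves at several irradiances from roughly 5 to 90 kW/cm².** Hold the duty cycle near 1% to allow recovery between pulses. Include a deoxygenated sample, since its triplet signal is larger.

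5. **Fit everything globally.** Include the triplet, a radical relaxing in 60–100 µs and a slower dark state, because all three reduce emission. Below saturation, triplet build-up is b = σΦ·τ·kisc, for excitation rate σΦ, fluorescence lifetime τ and intersystem crossing rate kisc. With decay rate kt, the amplitude is b/(b + kt) and the relaxation rate is b + kt.

6. **Match τ to the pH.** It falls from about 3 ns towards 1 ns in acid, so the neutral value can understate kisc threefold.

7. **Compare with reference values cautiously.** At neutral pH, kisc is about 28 µs⁻¹, and kt is about 0.74 µs⁻¹ in air or 0.09 µs⁻¹ when deoxygenated. Independent values in acid are lacking, so test the setup on a neutral sample. Pulses of 100 ns cannot resolve the protonated triplet, which lasts about 26 ns.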